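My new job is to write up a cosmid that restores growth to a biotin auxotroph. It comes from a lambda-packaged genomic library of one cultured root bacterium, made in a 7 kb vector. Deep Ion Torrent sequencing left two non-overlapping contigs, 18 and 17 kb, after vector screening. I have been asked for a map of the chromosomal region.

Do I actually have one region? Cosmid ligation could also join two distant fragments with two full vectors, and these short reads would merge the copies before screening removed them. I calculate 42 kb with one backbone and 49 kb with two, so packaging permits either.

I need a single-colony preparation and a complete long-read circle, vector included, with reads bridging each backbone between unique sequences. Cutting only once per backbone should confirm it by giving one fragment or two. Unless the contigs join without vector, I will draw separate maps.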